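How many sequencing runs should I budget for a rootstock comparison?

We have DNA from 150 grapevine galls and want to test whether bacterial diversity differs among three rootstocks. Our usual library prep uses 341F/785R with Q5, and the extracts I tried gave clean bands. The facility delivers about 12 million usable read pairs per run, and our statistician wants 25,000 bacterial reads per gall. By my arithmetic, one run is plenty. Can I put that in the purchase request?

Not yet. Those primers also amplify the vine's organelles. Expect roughly 80–90% chloroplast reads, with mitochondria taking much of the rest, so your diversity estimates would rest on very few bacteria.

1. Align the primers against grapevine chloroplast and mitochondrial small-subunit genes. End the reverse primer on a base that is conserved in bacteria but differs in chloroplast. This single 3′ mismatch hinders extension and can nearly eliminate chloroplast reads without blockers.

2. Order that primer with a phosphorothioate bond between its last two bases, or replace Q5 with non-proofreading Taq. This choice is crucial, because you should expect Q5 to trim off an unprotected mismatch and amplify chloroplast again. Results vary among labs, and there is one unexplained exception in grapevine galls, but do not budget on being another.

3. Check coverage against a reference database, allowing no mismatches in the last five bases. Expect to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. Choose another approach if these matter to your comparison.

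4. Start with a single PCR using adapter-bearing primers. Run 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel purify. These are NEBNext conditions, so adjust them for your enzyme.

5. Sequence a few extracts spanning your rootstocks with both standard and modified primers. Count chloroplast, mitochondrial and bacterial reads separately, confirming organelles against grapevine references. If chloroplast persists, recheck the mismatch, protection and polymerase.

6. Calculate samples per run as N = R × f / (D × s), where R is usable pairs, f is the lowest pilot bacterial fraction, D is bacterial depth and s is a pooling margin.

Only after the pilot confirms suppression should you provisionally expect 30–90% bacterial reads, with the remainder mostly mitochondrial. That range rests on little evidence. With f = 0.3 and s = 1.5, you get 12,000,000 × 0.3 / (25,000 × 1.5) = 96 galls per run, so you would need two runs.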